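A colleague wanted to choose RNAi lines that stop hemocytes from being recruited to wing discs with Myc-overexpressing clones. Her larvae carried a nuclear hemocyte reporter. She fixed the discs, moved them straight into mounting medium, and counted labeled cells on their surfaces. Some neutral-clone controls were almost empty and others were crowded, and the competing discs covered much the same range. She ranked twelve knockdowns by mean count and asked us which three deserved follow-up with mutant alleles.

Calibrate a wash step and repeat the counts before choosing any genes. Hemolymph leaves a variable load of loose hemocytes on every disc, so this ranking may mostly reflect chance. Recruited cells appear to grip harder. Washing strips proportionally more from controls, and that unequal loss is the signal she needs.

She should fix neutral-clone and Myc-clone discs in 4% paraformaldehyde for 30 minutes at room temperature. She should then mount some after each of zero to five 10-minute washes in PBS with 0.1% Tween-20, rotating gently, and plot count against wash number. The working point, usually three or four washes, leaves controls low and consistent while Myc discs retain cells. Rough washing can empty both, making every knockdown look like a hit.

Results are mixed across labs, so she must see this separation herself before screening. She can then rank fresh samples by wash-resistant hemocytes per disc, holding constant and reporting wash number, duration and agitation. Good candidates approach the neutral baseline while Myc discs with control RNAi stay high.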